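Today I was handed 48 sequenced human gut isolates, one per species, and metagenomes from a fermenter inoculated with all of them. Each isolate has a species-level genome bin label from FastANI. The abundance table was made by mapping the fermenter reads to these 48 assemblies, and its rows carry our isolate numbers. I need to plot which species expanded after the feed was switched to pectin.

Could an isolate's abundance be sitting under some other name? That happens when a marker-based profiler such as MetaPhlAn supplies the table, because its markers can point to a different bin from the nearest whole-genome match. In that case I would profile simulated reads from the isolates before joining anything.

Here the reads were mapped straight to our assemblies, so each row already belongs to a known isolate and there is no second label to reconcile. I will join on isolate number, use the FastANI names in the legend, and plot abundances across the feed change.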